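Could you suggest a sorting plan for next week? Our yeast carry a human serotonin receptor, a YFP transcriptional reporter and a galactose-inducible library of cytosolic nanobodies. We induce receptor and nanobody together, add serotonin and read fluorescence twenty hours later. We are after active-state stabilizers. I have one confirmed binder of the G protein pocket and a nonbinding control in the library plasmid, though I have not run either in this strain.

Most people would collect dim cells, expecting G protein blockade. Yet coexpressed binders can apparently escort enough extra receptor to the surface to outweigh competition, lifting stimulated output twofold to over tenfold without lifting baseline. Other pairs inhibit, and evidence for enhancement is slim, so let your controls decide. Titrate serotonin with both, and calculate background-subtracted binder-to-control ratios at zero and maximal dose. If your binder suppresses the response, sort dim. If it enhances, sort bright with serotonin, then keep cells at control baseline without serotonin to remove constitutive activators.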